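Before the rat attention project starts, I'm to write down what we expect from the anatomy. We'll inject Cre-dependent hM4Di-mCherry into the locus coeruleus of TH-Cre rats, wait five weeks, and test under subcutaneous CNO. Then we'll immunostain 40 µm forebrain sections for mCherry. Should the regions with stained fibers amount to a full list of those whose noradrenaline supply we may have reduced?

That list would use the whereabouts of one protein to stand for the shape of an entire cell. Proteins collect unevenly, so some processes can go undetected while still depending on a cell body that responds to the drug.

Here the antibody finds only mCherry joined to the receptor, while CNO reaches the locus coeruleus itself. Any such error would make my list too short. If prefrontal fibers stained well and hippocampal ones didn't, we might credit the cortex with an effect involving both.

In mouse ventral tegmental neurons, this fusion can reveal less territory than free mCherry even after immunostaining, probably because it's transported differently. For rat noradrenergic neurons that is only a suspicion, but I'll write that the list may be incomplete: scant receptor staining doesn't show that a projection is beyond the reach of systemic CNO.

To settle it, I'll co-express Cre-dependent, cell-filling GFP in a few rats, verify that both labels occupy the same cell bodies, and compare them in each target. Matching maps would support the list. Any region with GFP fibers alone gets added as possibly inhibited, and I'll call none spared without measuring noradrenaline release there with and without CNO.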